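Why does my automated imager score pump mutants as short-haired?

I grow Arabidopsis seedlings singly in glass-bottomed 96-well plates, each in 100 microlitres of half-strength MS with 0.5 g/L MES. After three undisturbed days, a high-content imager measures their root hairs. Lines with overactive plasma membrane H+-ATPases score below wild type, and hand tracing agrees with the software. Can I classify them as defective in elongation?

Each root spends three days pumping acid into 100 microlitres of unchanged liquid with only about 2.5 mM MES. Overactive pumps can lower that liquid's pH enough to stunt hairs, even in lines that would otherwise outgrow wild type. Hand tracing would show the same shortening.

Before classifying them, split every genotype between your present medium and one with 10 mM MES, both starting at pH 5.7. Image them together and test for a genotype-by-buffer interaction across replicate wells. If the mutants catch up or overtake with more buffer, suspect acidified wells.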